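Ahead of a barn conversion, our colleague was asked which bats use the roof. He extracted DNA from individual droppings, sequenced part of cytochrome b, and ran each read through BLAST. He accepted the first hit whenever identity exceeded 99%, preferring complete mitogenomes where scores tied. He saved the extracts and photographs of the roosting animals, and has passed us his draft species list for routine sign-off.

Bat references are made when someone identifies an animal, sequences its tissue and deposits the two pieces of information together. Similar species can be confused and assemblies can go wrong, yet BLAST repeats the deposited name. A complete mitogenome can thus match perfectly and still mislead, and the 99% rule offers no protection. The draft needs the following work.

He should first list all bats plausible in the area, including synonyms, and note which lack references for each marker. An unrepresented species cannot appear as a competing hit. He should gather several independent sequences per species, favouring morphologically identified vouchers, and fill gaps from museum tissue.

The decisive step is to align references and reads over the exact amplicon and build a bootstrapped maximum-likelihood tree for each marker. Any reference that joins another species or lies far outside its own should be withheld until verified, however long it is. Some may turn out to be real lineages.

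Using verified records, he should compute distance as differing sites over compared sites and choose a cutoff between the within-species and between-species ranges. Each dropping should then be compared with the other records sharing its top hit's name. If only one is close, that record is in doubt.

He should confirm with COI, looking for support from different reference specimens, and with whatever morphology the photographs show. A hit that contradicts the photographs or roost type calls for checking the reference as well as contamination. Bats that share mitochondria will need nuclear markers.

Finally, he should run known samples that were kept out of the database through the whole procedure. We cannot say in advance how many records are faulty, and his list may survive unchanged. We can sign off names supported by all the evidence, while the others remain provisional and their material stays in storage.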